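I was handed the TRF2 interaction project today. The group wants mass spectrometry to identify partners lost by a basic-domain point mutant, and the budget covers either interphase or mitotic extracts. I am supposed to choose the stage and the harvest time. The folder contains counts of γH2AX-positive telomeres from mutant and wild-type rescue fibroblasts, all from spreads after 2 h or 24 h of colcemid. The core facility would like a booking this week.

I need to harvest when protection first fails. Can these counts tell me that? My first thought was to choose interphase if the mutant is already high at 2 h, since mitotic deprotection normally needs some four hours of arrest. But that delay depends on TRF2, the very protein we changed. If the mutation shortens it, the entire early excess could be mitotic, and I would spend the budget on a stage when the protein works properly.

So the booking waits until I have looked at interphase itself.

1. I will thaw both rescues, the control line and the knockdown with empty vector.
2. Each will supply untreated nuclei and fresh spreads at 2 h and 24 h in 100 ng/mL colcemid. I will score 45 nuclei, 15 early spreads and 30 late spreads per line in each of three biological replicates.
3. I need to see nuclear foci rise with knockdown and fall with wild-type rescue. Without that, clean mutant nuclei could just mean poor staining.
4. For each replicate, I will subtract the wild-type rescue mean from the mutant mean within each preparation. I won't subtract nuclei from spreads, because foci and sister telomeres resolve differently.

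If the mutant nuclei have extra foci, the early metaphase damage may be inherited, and interphase extracts are justified. If the nuclei are normal but the 2 h spreads are high, I will read that as accelerated mitotic deprotection and book briefly arrested cells. If only the 24 h spreads differ, I need a long arrest. In that case I must also compare with the control line, since overexpressed wild-type TRF2 suppresses the normal response and our mutant might merely allow it.

One doubt remains. Early mitotic onset is an inference from fixed samples of a few alleles, and unstaged nuclei could hide trouble in late G2. That would change my harvest, so if I get the accelerated pattern, I will score G2 cells and try shorter arrests before committing.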